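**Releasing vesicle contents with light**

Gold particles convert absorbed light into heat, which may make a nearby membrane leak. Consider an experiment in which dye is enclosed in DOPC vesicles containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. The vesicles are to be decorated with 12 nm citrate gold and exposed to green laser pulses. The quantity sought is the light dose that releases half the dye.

Weak release after simple mixing could be mistaken for a sturdy membrane, when the gold is actually unattached. These vesicles and citrate gold are both negative, and thiols do not overcome the repulsion. Attachment follows once the vesicles are made positive, through 25% DOTAP by mass or temporary acidification. It should be confirmed by light scattering and a plasmon red shift, and attributed to covalent bonds only after comparison with thiol-free vesicles. Because acid could disturb the enclosed dye, choose DOTAP here, for the gold-free reference as well.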